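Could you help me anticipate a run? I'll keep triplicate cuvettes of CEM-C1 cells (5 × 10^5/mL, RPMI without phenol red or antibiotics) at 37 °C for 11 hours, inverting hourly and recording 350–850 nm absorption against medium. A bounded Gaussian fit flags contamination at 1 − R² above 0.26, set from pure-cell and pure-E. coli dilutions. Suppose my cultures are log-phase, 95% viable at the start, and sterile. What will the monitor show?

I'm mostly measuring scattering by cells, and the alarm responds to spectral shape. With a doubling time of roughly a day, I expect at most about 40% more cells in 11 hours. That mainly raises the amplitude, which the fit should accommodate within the calibrated density range.

Could the handling create enough bacteria-sized debris? Gentle hourly inversion causes little shear and resuspends settled cells, provided I read just afterwards. Clean cuvettes should be harmless, and omitting antibiotics costs nothing in sterile cultures. Bicarbonate-buffered RPMI can turn alkaline if CO₂ escapes, but capping limits that. Debris would have to rival the scattering from intact cells, requiring extensive fragmentation that is unlikely from 95% viability over this period.

I also consider the medium itself. Without phenol red, pH drift produces no moving dye band. Riboflavin can bleach and generate peroxide under light, but brief readings should do little, and its absorbance is small and largely blanked out.

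I expect all three cuvettes to show a modest rise in optical density with nearly unchanged shape. The value of 1 − R² should fluctuate near its starting level and stay below 0.26, giving no contamination alarm throughout the 11 hours.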